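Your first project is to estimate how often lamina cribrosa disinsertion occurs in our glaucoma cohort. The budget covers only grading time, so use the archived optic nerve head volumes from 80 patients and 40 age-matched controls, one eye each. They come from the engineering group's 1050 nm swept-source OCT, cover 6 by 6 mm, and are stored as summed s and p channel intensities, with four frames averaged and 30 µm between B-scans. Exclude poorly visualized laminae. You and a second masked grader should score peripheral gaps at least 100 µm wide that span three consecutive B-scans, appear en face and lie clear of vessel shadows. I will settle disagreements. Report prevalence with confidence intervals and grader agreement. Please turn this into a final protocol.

A disinsertion will appear to me as a dark gap at the edge of the lamina, so I need to consider what else could darken that spot. The scleral ring is birefringent, and in a single polarization channel it could produce bands that persist across B-scans and appear en face. These volumes sum the s and p intensities, however, so light rotated out of one channel is collected in the other. That largely removes this concern, and I see no reason to reprocess them.

Vessel shadows are explicitly excluded. Speckle is unlikely to survive four-frame averaging and recur over three B-scans, while motion should reveal itself as a discontinuity en face. Normal pores should mostly fall below 100 µm, and the controls will show how often ordinary anatomy meets the definition. With 30 µm spacing I may miss tiny defects, but those fall outside the definition anyway.

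Signal loss beneath the rim is the most credible remaining mimic, even at 1050 nm. Thinner rims could also make the insertion easier to see in patients than in controls. Excluding poorly visualized laminae addresses this reasonably well, since I cannot call an insertion detached where I cannot see it. Some hidden defects will probably remain, so the estimate describes visible disinsertion in gradable eyes. Precision will be modest: a prevalence of 20% in 80 eyes would carry an interval of roughly nine percentage points either way.

I will go ahead as specified. The second grader and I will independently review all 120 volumes, masked to diagnosis, exclude poorly visualized laminae, and score peripheral gaps at least 100 µm wide that span three consecutive B-scans, appear en face and lie clear of vessel shadows. My supervisor will settle disagreements. I will report each group's gradable denominator and prevalence with 95% Wilson intervals, together with percentage agreement and kappa before adjudication.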